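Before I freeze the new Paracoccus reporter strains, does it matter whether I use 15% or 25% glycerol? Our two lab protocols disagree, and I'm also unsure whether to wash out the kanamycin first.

Either concentration will work, and you don't need to wash out the kanamycin. I'd use 15% final glycerol because it's easy to scrape and stays solid a little longer out of the freezer. The antibiotic won't harm resistant cells in storage, and the carryover on streaking is negligible.

Your protocols may simply use different stocks, since mixing equal volumes with culture gives 15% from a 30% stock and 25% from a 50% stock.

1. Grow each strain from a verified single colony in its usual medium with kanamycin, to late exponential or early stationary phase.
2. Mix 700 µL of culture with 300 µL of sterile 50% glycerol in a labeled cryovial. Invert until it looks uniform, because glycerol sinks and poorly mixed stocks survive less well.
3. Put the vials straight into the freezer at -80 °C. Make a working vial and a master for each strain, ideally kept in separate freezers.
4. After a few days, streak from each working vial onto kanamycin agar and allow two to three days at 30 °C, or your usual temperature. Confirm growth and reporter activity before discarding the original plates.

When you need cells, keep the vial on dry ice and scrape the surface, since repeated thawing costs far more viability than the choice of glycerol concentration. Freeze the parent and any promoterless control now too, so you have a matched set for the assays.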